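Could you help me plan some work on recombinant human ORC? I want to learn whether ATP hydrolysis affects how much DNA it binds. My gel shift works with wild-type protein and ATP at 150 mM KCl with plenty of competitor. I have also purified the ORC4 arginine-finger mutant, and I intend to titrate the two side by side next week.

Build the experiment around wild type with ATP versus ATPγS, because your mutation may weaken binding independently of hydrolysis. Its yeast counterpart, Orc4-R267A, appears normal in mild footprinting yet loses the roughly sevenfold ATP stimulation in stringent gel shifts, whereas wild type binds well with ATPγS. Human evidence on the mutation points the same way, but measure the size yourself.

Titrate both proteins with ATP, ATPγS and no nucleotide. Below saturation, calculate shifted/(shifted + free) relative to wild type with ATP. If ATPγS supports wild-type binding while the mutant fails, do not attribute that failure to blocked hydrolysis.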